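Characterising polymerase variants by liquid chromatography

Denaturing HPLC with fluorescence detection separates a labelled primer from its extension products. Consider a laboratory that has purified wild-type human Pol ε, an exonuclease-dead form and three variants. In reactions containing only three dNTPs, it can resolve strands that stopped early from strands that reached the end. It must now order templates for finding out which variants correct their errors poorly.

The economical choice is one template with an arbitrary test base, but this assumes that proofreading blocks read-through everywhere. When dGTP is withheld and the other nucleotides are at 200 µM, normal human Pol ε crosses C about as often as the exonuclease-dead form, chiefly by incorporating A. A defective variant can therefore give a normal chromatogram.

The informative substrates carry a lone A, G or T in the copied stretch. For each, withhold the complementary dNTP and provide the others at 200 µM, because the contrast fades at cellular concentrations. Equalise enzyme activities using a complete nucleotide mix, and add DNA in several-hundredfold excess to limit rebinding. Stop aliquots every minute for four minutes at 37 °C. Divide the full-length peak area by the sum of the full-length and stalled areas, and multiply by 100. Average these values provided that they stay level while product builds up and primer remains plentiful.

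Few sequence contexts have been examined, and reports conflict. Each substrate should therefore be shown to distinguish the two reference enzymes before any variant is ranked.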